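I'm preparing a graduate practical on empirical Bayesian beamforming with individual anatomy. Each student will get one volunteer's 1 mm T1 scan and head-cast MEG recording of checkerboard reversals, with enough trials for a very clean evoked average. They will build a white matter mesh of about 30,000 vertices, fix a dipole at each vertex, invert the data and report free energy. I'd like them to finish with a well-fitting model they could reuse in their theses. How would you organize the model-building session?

The usual recipe fixes dipoles perpendicular to the decimated white mesh, and with data like yours it gives up fit that is easy to gain. Taking those normals from the original mesh, or averaging them over patches, makes no meaningful improvement. Pointing each dipole from its white vertex to the matching pial vertex improves fit in nearly everyone, so build the session around these link vectors.

Have students extract white and pial surfaces with corresponding vertices, then remove pial vertices until about 30,000 remain. They should select the same indices from the white surface and reuse the pial triangles. Check everyone's work here, since decimating each surface separately breaks the correspondence.

Next, they place a source at each white position w, orient it along (p − w)/‖p − w‖, with p its pial partner, and recompute the lead fields before inverting. Ask them to interpret free energy as a measure of model fit, which is a separate question from localization accuracy.

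Put link vectors in the worksheet as the standard model, and give the longest slot to paired decimation.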